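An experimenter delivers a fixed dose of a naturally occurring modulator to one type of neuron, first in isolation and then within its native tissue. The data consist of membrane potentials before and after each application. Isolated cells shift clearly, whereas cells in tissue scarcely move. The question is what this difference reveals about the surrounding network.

Write the potential as V = V₀ + f(c), where f plateaus at high modulator concentration c. Adding dose d to background b gives

ΔV = f(b + d) − f(b).

Isolation makes b nearly zero. In tissue, local release may put both terms on the plateau, giving ΔV ≈ 0 without any opposing circuit.

Lowering b while preserving f should therefore restore the response. Inhibit synthesis, reapply d, and compare ΔV with time-matched vehicle controls. Recovery toward the isolated value supports saturation. Because b is unmeasured and may be small, test each preparation.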